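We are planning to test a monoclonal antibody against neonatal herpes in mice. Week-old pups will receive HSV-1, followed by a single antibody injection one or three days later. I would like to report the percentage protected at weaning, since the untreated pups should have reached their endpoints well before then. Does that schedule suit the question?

Keep both treated groups until roughly day 100 after infection, tracking weight and clinical signs. With certain lyssaviruses, immunocompetent mice given one antibody dose can outlive controls, show clear early brain scans and still die of the infection. Not every lab sees this, and it may not apply to your pups, but HSV-1 also invades the nervous system, so check. For each dosing day, compare survival at the last control death with survival at the end. Wean the pups into long-term cages and base your protection figure on the final count.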